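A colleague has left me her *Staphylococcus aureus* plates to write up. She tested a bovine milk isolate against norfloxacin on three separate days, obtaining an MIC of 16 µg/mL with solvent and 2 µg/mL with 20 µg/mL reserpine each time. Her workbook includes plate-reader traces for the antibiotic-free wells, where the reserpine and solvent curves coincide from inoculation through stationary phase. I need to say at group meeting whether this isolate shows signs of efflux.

Would anything besides pump inhibition readily explain the drop? I would worry if reserpine were holding the cells back unaided. That happens in *Mycoplasma hyopneumoniae*, where 20 µg/mL slows growth and hence the color endpoint, making 5 µg/mL the sensible starting dose. Here, though, the antibiotic-free traces coincide. This isolate has the same lag, rate and yield at the very concentration she used, so I can take the MICs at face value and have no need to repeat them with less inhibitor.

The calculation is the ordinary one. I divide the MIC in solvent by the MIC in reserpine, and 16 divided by 2 gives eight. That clears the conventional fourfold threshold, and it held on each day.

My slide will say that the result supports a contribution from reserpine-sensitive efflux to the raised norfloxacin MIC. I'll put the growth traces beside it. NorA is a plausible candidate, but reserpine is too broad an inhibitor for me to assign the effect to it. These plates also leave open whether a target mutation contributes.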